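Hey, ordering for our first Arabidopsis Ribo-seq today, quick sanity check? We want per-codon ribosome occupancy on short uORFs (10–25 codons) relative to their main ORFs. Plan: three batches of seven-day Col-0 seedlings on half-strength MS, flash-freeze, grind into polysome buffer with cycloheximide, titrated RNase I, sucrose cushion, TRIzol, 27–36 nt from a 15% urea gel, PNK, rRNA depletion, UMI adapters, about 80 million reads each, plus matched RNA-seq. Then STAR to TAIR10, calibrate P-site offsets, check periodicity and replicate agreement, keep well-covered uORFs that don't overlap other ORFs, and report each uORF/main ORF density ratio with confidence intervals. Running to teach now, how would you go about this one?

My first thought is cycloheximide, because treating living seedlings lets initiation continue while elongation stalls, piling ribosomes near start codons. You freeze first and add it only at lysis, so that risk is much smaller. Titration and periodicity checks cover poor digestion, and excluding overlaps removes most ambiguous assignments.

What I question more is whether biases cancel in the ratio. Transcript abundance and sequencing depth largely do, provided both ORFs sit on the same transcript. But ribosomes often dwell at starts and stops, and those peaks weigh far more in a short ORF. You can separate those peaks in analysis, provided the ribosomes there reach the library. Does your preparation capture every ribosome state? An occupied A-site gives the familiar long footprint, but a vacant one gives roughly 21–25 nt, even with cycloheximide at lysis. Your 27–36 nt slice leaves that class in the gel.

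The loss cancels only if its share is the same on both ORFs. A 10–25 codon uORF is almost entirely start, early codons and stop, whereas a main ORF mostly reflects steady elongation, so I wouldn't assume that. If vacant sites are commoner at those positions, you would understate uORF occupancy while the remaining reads stayed periodic and reproducible. The short class is usually minor and varies between labs, so the bias may be small, but you cannot measure it after discarding the fragments.

I would order today, with markers for a wider cut of about 20–38 nt. Then calibrate offsets and check periodicity for each size class, and report the ratios from short, long and combined footprints.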